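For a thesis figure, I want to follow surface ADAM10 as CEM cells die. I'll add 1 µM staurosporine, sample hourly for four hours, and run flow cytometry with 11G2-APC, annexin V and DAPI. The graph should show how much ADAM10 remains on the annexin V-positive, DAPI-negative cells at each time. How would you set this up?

Order a second antibody before you start. Nearly all your apoptotic cells will be 11G2-negative by about three hours, although ADAM10-dependent CD43 shedding climbs during that time. Your present graph would show loss of 11G2 staining without establishing that any protein had left.

Choose a knockout-validated antibody whose extracellular epitope lies outside the disintegrin domain that 11G2 recognizes. At each time point, stain parallel aliquots with the two antibodies while the cells are intact and unfixed. Add an active caspase-3 probe so that your live reference is negative for both apoptosis markers. For each antibody, plot (apoptotic signal − apoptotic background) / (live signal − live background).

If only the 11G2 curve descends, that supports masking. There is no proven replacement, but try the second antibody for your figure.

If both descend, both epitopes might still be hidden. Try sorting intact cells by annexin V, surface-biotinylating equal numbers on ice, and blotting streptavidin-captured proteins for mature ADAM10. Write “surface loss” if the apoptotic band weakens, and “loss of staining” if it persists.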